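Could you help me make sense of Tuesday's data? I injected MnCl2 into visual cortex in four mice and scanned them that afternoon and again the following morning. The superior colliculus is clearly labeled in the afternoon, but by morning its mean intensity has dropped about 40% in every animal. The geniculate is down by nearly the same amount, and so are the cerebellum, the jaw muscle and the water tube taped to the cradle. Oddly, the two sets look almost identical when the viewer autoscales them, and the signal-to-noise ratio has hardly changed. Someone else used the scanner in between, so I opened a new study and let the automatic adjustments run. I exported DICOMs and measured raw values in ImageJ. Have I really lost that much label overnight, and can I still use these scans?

No, you almost certainly haven't lost that much label, and the scans should be usable. A water tube can't clear manganese, so a matching drop in the tube, muscle and brain means the whole image was rescaled. Opening a new study and rerunning the adjustments probably changed the receiver gain or the reconstruction or export scaling. These scale signal and noise together, which explains the unchanged signal-to-noise ratio and the identical autoscaled appearance.

Here is how I'd recover the comparison.

1. Compare the two sessions' parameters. Check receiver gain and the DICOM rescale slope and intercept, and confirm that TR, TE, flip angle and averages match. On a Bruker, look at RG in acqp and VisuCoreDataSlope in visu_pars, since the DICOMs may not tell you everything. Check whether ImageJ has already applied the slope before applying it yourself.

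2. Divide each ROI mean by a reference in the same image. I'd use jaw muscle and cross-check against the tube, whose signal varies with temperature and position. You don't need to identify the responsible setting for this to work.

3. Check the correction on the cerebellum, which should now be nearly equal across sessions. If it isn't, suspect a change in coil position and use the corresponding region in the uninjected hemisphere as your reference.

4. Compare the normalized colliculus and geniculate values within each mouse. Whatever difference remains is your estimate of the real change. For example, if the colliculus fell to 0.62 of its afternoon value and muscle to 0.60, the colliculus actually rose about 3%.

From your numbers, I'd expect the label to be roughly stable, which is plausible because manganese clears from the brain over days to weeks. Don't read much into residual changes of a few percent with four mice.

Next time, keep the tube in the same place, let the shim, frequency and transmit calibration run, then set receiver gain manually and export with fixed scaling.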